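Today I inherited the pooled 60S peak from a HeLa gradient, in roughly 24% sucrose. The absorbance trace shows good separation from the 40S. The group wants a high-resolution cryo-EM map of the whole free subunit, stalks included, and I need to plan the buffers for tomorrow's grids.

Ordinarily I would remove all the sugar for contrast, but that can leave free subunits aggregated or frayed at the edges, even on continuous carbon. Instead I will add five volumes of buffer containing 9.6% sucrose, concentrate at the resulting 12% to about 2 µM, and dilute tenfold to 1.2% at plunging. That level is provisional, so I will bracket it and watch clumping and contrast. A 2 Å core will not prove the particles intact. If outer rRNA is absent, I will try more sucrose before offering a biological explanation.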